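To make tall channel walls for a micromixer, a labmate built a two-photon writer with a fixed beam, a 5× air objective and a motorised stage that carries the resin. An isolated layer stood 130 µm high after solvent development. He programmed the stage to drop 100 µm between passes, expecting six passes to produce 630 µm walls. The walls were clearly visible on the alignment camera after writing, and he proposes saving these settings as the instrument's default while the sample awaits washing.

These settings are not ready to become a default. The camera shows that resin has changed, but cannot show whether it will withstand washing. Moving the stage instead of the beam still leaves a long, weakly focused voxel, whose ends probably cure too lightly to bind neighbouring passes. Despite 30 µm of nominal overlap, the walls could slump or come away.

The workable drop may be around five times smaller than an isolated layer suggests. That ratio has little backing across instruments, so he needs to measure it on this one.

Have him build blocks as tall as the walls, with drops of 5 µm and then 10 to 100 µm, at several exposures that isolated layers tolerate. Line pitch, surface treatment and washing should match the mixer's. He should view the washed blocks in profile and divide each height by its target. The default should be the biggest drop that repeatedly gives an undistorted block with a ratio near one.

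Neither a crawling stage nor a stronger beam is a dependable substitute for closer passes. Once the drop is fixed, he can run the stage faster, checking washed parts again.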